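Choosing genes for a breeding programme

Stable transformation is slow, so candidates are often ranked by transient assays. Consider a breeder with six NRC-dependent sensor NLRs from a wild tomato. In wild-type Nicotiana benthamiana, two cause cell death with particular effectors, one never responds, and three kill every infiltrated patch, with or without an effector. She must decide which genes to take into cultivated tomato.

The three indiscriminate killers cannot yet be ranked. A genuine resistance protein can activate N. benthamiana's NRC helpers without an effector, even under a weaker promoter, so discarding them could lose the best gene. Retest them in nrc2/3/4 plants. For each that no longer kills, select a wild tomato NRC that remains quiet beside it but works with a known sensor and effector. Co-deliver candidate, selected helper and individual effectors into the knockout. Advance candidates showing effector-dependent death, then confirm protection by infecting stable transformants.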